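A microbiologist harvesting magnetic particles from bacteria naturally assumes that more iron means more particles released. Yet unbroken cells follow the magnet too. A worse extraction can therefore score higher, probably because those cells bring all their iron along.

A microscopist likewise reads DNase I staining as unpolymerized actin. But the probe also sticks to mitochondria and filament ends, probably distorting regional comparisons. Sister cells with their soluble actin washed out reveal the leftover signal. In each case, several contributors get reported under one name.

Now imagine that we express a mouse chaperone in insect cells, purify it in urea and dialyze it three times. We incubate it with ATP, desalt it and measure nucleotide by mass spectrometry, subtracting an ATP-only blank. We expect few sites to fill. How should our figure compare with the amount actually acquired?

Again we are giving one name to everything recovered. Any nucleotide already aboard is our unbroken cell, our stained mitochondrion. It would push the figure too high, especially with so little real binding.

You might trust urea to remove it. However, protein from E. coli can keep ATP and ADP through 6 M urea and thorough dialysis, probably from its host. We know this only as traces in one protein, so test our chaperone. Give it a sister sample that never sees ATP, and desalt and extract both alike. Calculate blank-corrected nucleotide per recovered monomer for each, subtract, and believe the gain only if it exceeds replicate uncertainty.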